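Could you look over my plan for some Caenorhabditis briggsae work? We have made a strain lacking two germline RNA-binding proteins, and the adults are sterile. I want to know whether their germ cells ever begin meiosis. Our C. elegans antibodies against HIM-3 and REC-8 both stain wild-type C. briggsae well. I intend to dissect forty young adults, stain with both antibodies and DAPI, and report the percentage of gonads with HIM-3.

Add an independent meiotic marker before you interpret any HIM-3-negative gonad. Removing RNA regulators can abolish a marker's signal without preventing entry. C. elegans gld-1 gls-1 germ cells enter meiosis with no detectable HIM-3, so your planned count would call them blocked. That evidence covers one allele combination, and you will have to test whether your strain behaves similarly.

1. Check whether a phospho-specific SUN-1 antibody labels early meiotic nuclear envelopes in wild-type C. briggsae. Total SUN-1 will not serve, as it precedes meiosis. If there is no cross-reaction, validate another early meiotic marker.

2. Stain mutant batches for each meiotic marker, always with REC-8 and DAPI. Confirm penetration with a germ cell antigen.

3. Moving away from the distal tip, find where nucleoplasmic REC-8 falls and crescents appear. Envelope phospho-SUN-1 across the following nuclei establishes entry, even without HIM-3. Isolated stained nuclei could be dividing.

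4. Call a gonad negative only if nucleoplasmic REC-8 persists throughout, without crescents or meiotic staining.

Report the positive fraction with the markers used. If HIM-3 agrees with everything else, your original stain is adequate.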